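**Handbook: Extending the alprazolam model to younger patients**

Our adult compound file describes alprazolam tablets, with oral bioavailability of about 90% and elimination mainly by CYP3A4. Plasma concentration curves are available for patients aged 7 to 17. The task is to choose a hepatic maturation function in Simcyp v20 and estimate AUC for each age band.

1. Look at bioavailability first. The software pairs Salem with a maturing gut and Upreti with a flat one, which matters when the intestine removes much of a dose. At 90% bioavailability, at least nine tenths escapes gut metabolism, so the pairing has little influence.
2. Simulate both functions as supplied, because any difference will mainly reflect the liver.
3. Keep the one with smaller AUC fold errors that stay level across ages. Published experience is mixed, so verify the fit in every age band.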